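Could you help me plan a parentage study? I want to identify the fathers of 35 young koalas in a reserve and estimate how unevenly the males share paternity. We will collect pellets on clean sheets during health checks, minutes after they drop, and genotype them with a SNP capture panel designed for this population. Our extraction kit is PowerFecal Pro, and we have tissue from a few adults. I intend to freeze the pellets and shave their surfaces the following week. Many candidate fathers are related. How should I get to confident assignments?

Change the collection step first. Related males can be separated only at loci called in both youngster and candidate, and shaving frozen pellets leaves about two thirds uncalled in each sample. Washing fresh pellets leaves about a sixth, close to tissue.

1. Within two hours of defecation, place an intact pellet in a 5 mL tube with 800 µL of CD1 lysis buffer.
2. Invert ten times and take the pellet out. Leaving it to freeze in the buffer unshaken loses about half the loci.
3. Freeze the liquid immediately at −20°C, and extract within a month.
4. Start the kit with that liquid, incubate at 65°C for one hour and vortex at maximum speed for seven minutes. Finish the extraction, elute in 100 µL and concentrate to 50 µL.

Assess each sample by its uncalled fraction. Check accuracy separately against tissue or a second pellet, because wrong calls can exclude a true father. Washes usually match tissue almost perfectly, though slight evidence suggests that well-called samples sometimes disagree. Assign fathers and estimate their shares from the checked wash genotypes.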